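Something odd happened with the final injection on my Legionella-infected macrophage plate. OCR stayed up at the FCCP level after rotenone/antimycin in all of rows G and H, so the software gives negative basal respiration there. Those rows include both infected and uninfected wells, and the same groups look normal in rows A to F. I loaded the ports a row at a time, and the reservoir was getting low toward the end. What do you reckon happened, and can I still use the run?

Rows G and H almost certainly got little or no rotenone/antimycin because the tips drew air from the low reservoir. The software subtracts the final OCR as nonmitochondrial respiration, so subtracting an FCCP-level value makes basal negative.

The run is usable. Exclude both rows, record why, and analyze A to F, provided each group still has at least three wells. If their earlier traces look normal, G and H can still give ATP-linked respiration and absolute spare capacity, since neither needs the last injection.

Next time, prepare about 20% extra, check the tips as you draw up, and look for even port levels before running.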